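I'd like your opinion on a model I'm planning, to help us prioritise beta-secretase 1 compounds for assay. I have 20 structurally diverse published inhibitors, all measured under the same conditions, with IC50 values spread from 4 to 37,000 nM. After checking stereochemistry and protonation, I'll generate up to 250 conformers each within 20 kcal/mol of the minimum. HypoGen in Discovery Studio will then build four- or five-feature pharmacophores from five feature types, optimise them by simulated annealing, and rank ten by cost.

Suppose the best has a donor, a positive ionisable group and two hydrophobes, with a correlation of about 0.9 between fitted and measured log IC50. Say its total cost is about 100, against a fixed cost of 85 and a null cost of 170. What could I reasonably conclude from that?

The correlation responds to how well each compound's best conformer places its groups on the chosen features. With so many conformers and arrangements available, the search would find some fit even if potency were unrelated to structure, so the question is whether it could find one this good.

For a single fixed model, a correlation of 0.9 across 20 compounds arises by chance roughly a few times in a hundred million. HypoGen searches many models, but at the usual configuration cost limit of about 17 bits, that is roughly a hundred thousand, which still leaves chance an unlikely explanation. The costs also charge for that complexity. Your total is 70 bits below the null, beyond the conventional 60 for strong support, and only 15 above the ideal. With no real relationship, I would expect a weaker correlation and a total much nearer the null. Scrambling the activities with the built-in Fischer randomisation should confirm this.

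Something else that could give the same signal is a simple property such as size, since larger molecules reach more features. It would have to track potency almost as closely as the model does, which is less likely in a structurally diverse set, and a plot of log IC50 against molecular weight would show it. Your four-log range and common assay conditions also make measurement differences a poor explanation.

You could reasonably conclude that the model captures a real structure–activity relationship in these inhibitors and is worth using to prioritise compounds. The features make chemical sense, with a basic group and donor suited to the catalytic aspartate region and hydrophobes to the neighbouring pockets. The 0.9 describes the training fit, so expect looser predictions for new compounds, and treat the geometry as a binding hypothesis. Held-out inhibitors or your first assay batch will show how well the ranking carries over.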